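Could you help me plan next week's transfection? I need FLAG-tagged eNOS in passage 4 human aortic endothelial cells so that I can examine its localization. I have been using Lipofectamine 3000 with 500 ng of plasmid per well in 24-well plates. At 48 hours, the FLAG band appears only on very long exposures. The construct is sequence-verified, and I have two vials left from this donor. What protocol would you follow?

I would cut the DNA and temporarily inhibit the cells' response to it. Cytosolic plasmid likely triggers cGAS–STING and the kinases TBK1 and IKKε, producing an interferon response that suppresses your construct. Extra plasmid therefore helps unreliably, whereas the kinase inhibitor MRT67307 should give about four to five times more protein. Fully supplemented medium is fine throughout.

1. Seed about 40,000 cells per well, aiming for 80–90% confluence the next day.
2. Allow 2.5 µg DNA per million cells, which is 100 ng per well. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM. Combine this with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add MRT67307 to a final 5 µM, then immediately add the complexes.
4. Rinse after 4 hours, or earlier if the cells look stressed, and **refeed with medium containing fresh 5 µM MRT67307**. Pretreatment alone or just those first 4 hours will not work. Overnight complexes can kill these cells even with inhibitor present.
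5. Wash at about 24 hours and change to drug-free medium. Longer treatment gains nothing.
6. Fix or lyse at about 48 hours. Expression lasts through the washout day.

For this donor, first titrate from zero to 5 µM inhibitor at 100 and 200 ng DNA, and keep the lowest doses that give enough protein in healthy cells. Do not add BX795, since the combination lowers expression. Give empty-vector wells identical DNA and drug exposure, and confirm that the tagged eNOS localizes normally and responds to VEGF.

The support is mainly bulk immunoblots, so blot against an inhibitor-free transfection, count FLAG-positive cells, and check viability yourself. Recovery of signaling is only inferred. If you later study inflammation, autophagy, or metabolism, verify that recovery or choose another method.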